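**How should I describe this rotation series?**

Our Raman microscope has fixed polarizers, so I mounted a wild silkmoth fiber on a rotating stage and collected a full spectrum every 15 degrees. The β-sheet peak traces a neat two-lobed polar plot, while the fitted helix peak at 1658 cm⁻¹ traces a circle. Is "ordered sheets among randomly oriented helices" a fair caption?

**Best answer:** Not yet. Aligned α- and 3₁-helices have opposite amide I responses, so together they can mimic random orientation. Jointly fit your parallel and perpendicular spectra, keeping their relative intensities, and compute P = (I∥ − I⊥)/(I∥ + I⊥) from the heights at 1266, 1241 and 1416 cm⁻¹. Say "consistent with random" only if these are also near zero with small errors. Clearly polarized 1266 and 1416 bands indicate oriented helices, whereas 1241 alone could reflect sheets. Nobody should assume cancellation on the sparse evidence available, so plot those bands against angle too.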